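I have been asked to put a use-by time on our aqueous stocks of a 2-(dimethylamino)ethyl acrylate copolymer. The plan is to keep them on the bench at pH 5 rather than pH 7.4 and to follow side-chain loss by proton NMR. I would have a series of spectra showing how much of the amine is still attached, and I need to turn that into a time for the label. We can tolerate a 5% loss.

Each side chain that hydrolyses releases one dimethylaminoethanol, so my spectra give the fraction lost, x. That fraction climbs quickly and then slows, which means a long-term average would flatter a fresh stock. I need the initial rate constant, k1, from the early slope of −ln(1 − x) against time.

Above all, I need it at pH 5 itself. Base catalysis tempts me to divide the neutral rate by 250, but the 30% hydroxyethyl acrylate copolymer slows only about tenfold in phosphate saline at 22 °C. I will assume ours behaves similarly, so scaling could make my label at least ten times too generous.

My budget is B = −ln(0.95) = 0.051, and my candidate limit is B/k1. I expect days, although such small losses give only a rough slope.

I will hold a sample in our real buffer for that long, recording pH and a spectrum at both ends. If the pH drifts, I will strengthen the buffer and repeat. Allowing two points for NMR error, I will print that time if loss is under 3% and shorten it otherwise.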